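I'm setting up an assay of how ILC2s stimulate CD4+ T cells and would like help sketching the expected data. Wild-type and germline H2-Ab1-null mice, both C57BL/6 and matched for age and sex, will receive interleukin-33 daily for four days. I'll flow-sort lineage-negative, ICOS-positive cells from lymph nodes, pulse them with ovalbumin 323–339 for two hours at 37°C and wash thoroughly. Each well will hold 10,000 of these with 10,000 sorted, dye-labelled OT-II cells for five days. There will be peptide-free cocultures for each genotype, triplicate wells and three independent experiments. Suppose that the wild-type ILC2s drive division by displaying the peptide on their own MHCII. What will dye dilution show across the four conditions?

Consider what a wild-type ILC2 goes through. It is activated by interleukin-33, chilled and sorted, then warmed for two hours while peptide loads onto its I-Ab. Washing removes free peptide but leaves those complexes, and it then settles among OT-II cells.

Without added cytokines, it may lose viability and displayed peptide over several days. That would matter if it happened within hours, but T cells commit during roughly the first day, and responders then supply IL-2 that supports both populations. I'd expect this to limit the response's size without erasing it.

The null ILC2 comes from a mouse with few CD4+ T cells, but still responds directly to interleukin-33. Could it carry peptide over for someone else to present? Little should survive washing, and sorted mouse T cells make essentially no MHCII, so this should add only background.

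Sketch wild-type plus peptide with several peaks of successively halved dye, probably beside a remaining undivided peak. Null plus peptide should show one bright, undivided peak with little or no tail, as should both peptide-free cocultures. Expect fewer live T cells in those three conditions, since unstimulated cells survive five days poorly.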